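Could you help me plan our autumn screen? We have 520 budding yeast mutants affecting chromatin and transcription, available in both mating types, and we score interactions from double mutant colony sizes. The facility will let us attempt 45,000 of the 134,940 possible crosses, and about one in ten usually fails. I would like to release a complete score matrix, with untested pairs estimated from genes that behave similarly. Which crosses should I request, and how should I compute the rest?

I recommend crossing a random reference panel against the whole collection. After failures, your coverage will be about 30%. Random scattering is preferable at 60% or more, a panel is the better bet at 50% or less, and the interval between is unsettled.

The likely reason is that recognizing similar genes requires partners measured against both. Scattering gives about 520 × 0.3², or 47. The panel below gives 90, or roughly 73 after failures.

1. Test the choice. Findings vary among labs, so if you can obtain a comparable dense map, mask it repeatedly under both designs at your coverage and compare accuracy.
2. Reserve 2,000 attempts for validation. Find the largest m with m(520 − m) + m(m − 1)/2 no greater than 43,000. This is 90, requiring 42,705 crosses.
3. Draw those 90 genes randomly and cross each with every other gene, including fellow members. Draw the validation pairs randomly from among the other 430 genes.
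4. Rank each gene's neighbors by Euclidean distance over shared partners. Adjust for their number by averaging the squared differences before taking the square root.
5. For each pair A–B, collect A's scores with the five nearest neighbors of B that were measured against A, and the corresponding five scores for B. Add 25 scores between A's neighbors and B's neighbors, moving down both rankings to skip gaps.
6. Fit a linear regression on these 35 features using measured pairs, and apply it to the missing ones. This generally beats averaging the neighbors.
7. Correlate predictions with the validation scores, which must stay out of all distances, features and fitting. Cross-validation on panel pairs alone may misrepresent the untested block.

Label the imputed values in your release. Accuracy falls as maps get this sparse, and users should be especially cautious about positive interactions and genes unlike any panel member.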